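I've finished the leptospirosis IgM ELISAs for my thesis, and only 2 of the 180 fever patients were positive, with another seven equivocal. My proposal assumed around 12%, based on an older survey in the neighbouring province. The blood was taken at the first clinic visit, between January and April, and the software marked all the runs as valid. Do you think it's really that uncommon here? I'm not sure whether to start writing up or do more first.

I wouldn't conclude that yet. My best bet is that early sampling missed cases, since IgM usually takes five to seven days of illness to appear. Even counting the equivocals you only reach 5%, so chance won't explain the gap. Start writing your methods while you check these:

1. Look up days of fever at sampling. If most were under a week, run PCR on stored early samples, or test convalescent sera if obtainable.

2. Compare season, case definition and test with the older survey. If January to April is dry locally, or that survey followed floods, your low figure may be real.

3. Check raw control readings, serum dilution and the cutoff calculation against the insert. Ready-to-use controls can pass even when samples were diluted wrongly. If yours is an IgM capture kit, ask what the controls contain, as some pass even when the antigen or detection antibody has failed.

4. Retest the nine positive or equivocal sera and about 20 negatives on the same lot, alongside a confirmed Leptospira IgM-positive patient serum, ideally a weak one. If that doesn't read positive, hold all your negatives until retested with another lot or assay. Ask a reference laboratory about microscopic agglutination, though that also misses early cases.

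If further testing isn't possible, you still have a sound thesis. Report 1.1% IgM positivity at first presentation (95% CI about 0.1 to 4.0%), list the equivocals separately, and explain that single acute samples probably underestimate infection and that kit sensitivity wasn't independently checked.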